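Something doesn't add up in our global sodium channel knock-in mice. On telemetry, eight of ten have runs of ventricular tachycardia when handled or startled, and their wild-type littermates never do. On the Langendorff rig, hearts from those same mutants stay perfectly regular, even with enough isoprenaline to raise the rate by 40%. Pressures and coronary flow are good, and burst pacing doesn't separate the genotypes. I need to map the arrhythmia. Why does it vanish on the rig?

My best bet is that the arrhythmia needs the autonomic nerves, which you disconnect when you remove the heart. Isoprenaline gives uniform beta stimulation, whereas a startle produces abrupt, patchy noradrenaline release, with alpha stimulation, cotransmitters and often simultaneous vagal activity. Because your knock-in is global, the mutant channel may also be making the neurons themselves hyperexcitable, so check whether that isoform is expressed in the stellate ganglia or brain. Negative burst pacing fits a missing trigger, though it doesn't exclude a myocardial contribution.

The quickest test uses your telemetered mice. Repeat a standard startle after saline or ganglionic blockade with hexamethonium, around 20 mg/kg intraperitoneally, letting them settle after injection. If the VT disappears, give isoprenaline under blockade. Continued regular rhythm would point strongly to a need for nerves. On separate days, try propranolol at 5 to 10 mg/kg, prazosin at 1 mg/kg and atropine at 1 mg/kg to identify the pathway.

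The next possibility is that the rig's conditions are protective. Standard Krebs contains nearly 6 mM potassium, and isolated hearts can remain well below a startled mouse's 700 to 800 beats per minute even after a 40% rise. Confirm 37°C at the heart, lower potassium to 3.5 to 4 mM, pace at the rate preceding VT on telemetry, and switch abruptly to 1 µM noradrenaline. If episodes follow slowing or pauses in vivo, reproduce those and add about 300 nM carbachol. Establish this on ECG before adding dye or blebbistatin, which can alter susceptibility.

If nerves are required, map an innervated preparation, perfused through the descending aorta with the spinal column and sympathetic chains intact. Stimulate the stellates or upper thoracic cord at around 10 Hz for 10 to 30 seconds. Should that stay quiet, the drive may be central, and multilead ECG in conscious mice can roughly locate the origin. Cardiac and neuronal conditional knock-ins would ultimately settle which tissue needs the mutation.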